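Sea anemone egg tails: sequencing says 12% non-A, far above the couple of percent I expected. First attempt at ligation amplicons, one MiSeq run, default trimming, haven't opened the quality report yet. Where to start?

Start with that quality report, because the likeliest explanation is poor base calling in the tail. Long homopolymers and low-diversity amplicons are both hard on a MiSeq. Look at quality and base composition by cycle in FastQC, separately for each read, and get the PhiX percentage and cluster density from the run summary.

Then recalculate non-A using only bases at Q30 or above. If the figure collapses, or the non-A calls climb as quality falls, you have mostly sequencing error. You may still rescue terminal additions from the read that starts at the adapter, since it reaches them before quality decays.

The next suspect is trimming. Default settings generally leave your custom ligation adapter and any UMI in place, and these get counted as tail. Just six stray bases on a 44-base tail would give 12%. Look at 50 reads by eye, then trim explicitly with cutadapt, check orientation, and keep only pairs in which the adapter is found.

Third, you may be counting UTR as tail. The giveaway is the same high-quality sequence at the start of many tails. Align to the genome, discard off-target products, and start each tail where the templated sequence ends.

Fourth, ligation amplicons may greatly overstate U in the first few tail positions. The cause is unclear, and reanalysing the same reads can't exclude it. If U persists there, check ribodepleted egg RNA-seq reads spanning the UTR-tail junction of the same genes. A few dozen will expose a large discrepancy. Sanger clones share the ligation and PCR biases, so they can't settle it.

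Some signal could be real, since stored egg mRNAs often have short tails, on which a couple of terminal Us make a large percentage. That would appear as high-quality, untemplated bases, mostly of one kind and near the 3' end, though their frequency and position remain provisional until an independent method agrees. Split the results by gene, base, position and tail length so that one dominant amplicon doesn't set the average.

If you need another run, use about 20% PhiX, lower loading density, staggered primers and as few PCR cycles as possible. Add a synthetic RNA with a defined pure A tail before ligation to measure your background. If long tails remain unreadable, report composition for the last ten or so bases and measure length by nanopore or capillary sizing. I wouldn't remake any libraries before reanalysing these.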